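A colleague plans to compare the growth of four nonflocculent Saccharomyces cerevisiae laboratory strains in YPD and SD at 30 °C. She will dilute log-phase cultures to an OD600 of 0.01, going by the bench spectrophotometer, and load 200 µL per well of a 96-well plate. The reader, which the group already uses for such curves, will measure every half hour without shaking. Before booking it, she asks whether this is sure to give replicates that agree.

Yes, she can expect close agreement. At that density and volume, S. cerevisiae covers the floor of a still well with an even lawn and gives highly reproducible curves in both of her media. One starting density serves for several strains, so she has no need to tune each separately.

The thing to guard against is a last-minute economy. A much thinner inoculum can look safe, since a thousand founding cells vary in number by only about 3%. Yet thinly seeded YPD wells develop separate microcolonies within a day, and their curves disagree. Uneven placement of the cells is the likely reason, although her recipe works whether or not that explanation is right. Saving medium is also a mistake, because smaller volumes at the same OD give clumped cells and more variable curves.

A different reader, another well shape or a flocculent strain would call for a density pilot, but her plan involves none of these. She should book the reader and run it as written, at 0.01 in 200 µL.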